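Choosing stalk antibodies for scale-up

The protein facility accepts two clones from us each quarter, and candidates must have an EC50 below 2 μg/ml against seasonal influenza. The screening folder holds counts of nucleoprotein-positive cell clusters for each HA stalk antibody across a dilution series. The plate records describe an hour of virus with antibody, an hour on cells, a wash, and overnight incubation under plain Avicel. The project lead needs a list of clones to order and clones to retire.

Do not retire a clone on these counts. Antibody was absent while the clusters formed, and stalk antibodies can act largely by keeping an infected cell from becoming a multicellular focus. Washing them out can inflate an EC50 about tenfold, enough to fail a good candidate. The penalty varies, so retest instead of applying a correction factor.

1. Define a focus as at least five infected cells before starting. Counting lone cells would hide blocked spread.
2. Prepare eight threefold dilutions centered on the EC50 expected with continuous exposure. For 1 μg/ml, use 50 down to 0.023 μg/ml to cover both ends of the curve.
3. Preincubate virus with antibody, then adsorb to confluent MDCK-SIAT1 cells for one hour at 37°C. Aim for 30 to 60 foci per untreated well in 24-well plates so that foci stay distinct.
4. **Replace the inoculum with 0.5% Avicel containing antibody at its full final concentration.** This step matters most, because it keeps antibody present during replication.
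5. Stain for nucleoprotein after 16 to 20 hours, which allows time for spread, and count foci.
6. Calculate percent inhibition as 100 × (1 − treated foci / untreated foci). Fit it against log concentration to obtain the EC50.
7. Include overlay-only and washout arms alongside this continuous arm, all at least in triplicate, because the timing effect is not established across antibodies. Extend washout to about 100 times the expected EC50 to capture a shifted curve.
8. Divide each EC50 by the continuous value. A large washout ratio means the old screen undersold that clone. An overlay-only ratio near one, within replicate variation, lets you drop its preincubation.
9. Apply the scale-up cutoff to the continuous-exposure EC50s. Record antibody timing and the focus definition on the order so that later candidates are judged on equal terms.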